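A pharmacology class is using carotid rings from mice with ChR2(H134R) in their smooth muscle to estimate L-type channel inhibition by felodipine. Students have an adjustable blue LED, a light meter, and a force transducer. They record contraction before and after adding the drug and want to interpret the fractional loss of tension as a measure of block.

Tension arises when ChR2 depolarizes cells and opens L-type channels. Brighter light recruits another calcium supply, inferred to be ChR2 itself.

Let C(I) be control tension at intensity I, and B(I) the tension under saturating block. A pure L-type blocker can then remove at most F(I) = 1 − B(I)/C(I). In bright light B approaches C, so even perfect block barely registers.

Hence, measure both curves, obtaining B with 1 µM nifedipine, and operate below the highest intensity satisfying F ≥ 0.95. Proton flow through ChR2 adds another constraint: above 0.1 mW/mm², first exclude intracellular alkalinization.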